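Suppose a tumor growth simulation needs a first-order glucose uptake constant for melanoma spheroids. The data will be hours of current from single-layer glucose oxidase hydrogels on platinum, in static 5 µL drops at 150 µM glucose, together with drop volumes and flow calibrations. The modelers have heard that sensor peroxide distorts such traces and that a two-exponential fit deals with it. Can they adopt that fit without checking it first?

No. Peroxide does accumulate here, raising evaporation-corrected current around 50% without tissue, so direct calibration overstates glucose. The fit, though, is only as good as its assumptions.

In a well-mixed drop with first-order consumption, the glucose amount G obeys dG/dt = −k·G, where k = kE + kS combines enzyme and spheroid. Escaped peroxide P is produced in proportion to G and cleared at rate kP:

dP/dt = b·G − kP·P.

A linear sensor responds to both G/V and P/V. With V(t) = V0 − E·t, solving gives, for background-free current,

I·V(t)/V0 = a·exp(−kP·t) + c·exp(−k·t).

Each peroxide yields two electrons, so collecting half gives one per glucose. Hence kE ≈ S/(F·V0), for slope S and Faraday's constant F, and kS = k − kE.

The algebra does not say which rate is k. Choosing the faster is an educated guess, complex exponents are unusable, and diffusion or cellular peroxide removal could shift the rates.

They should run enzyme-free electrodes and tissue-free drops, assay glucose in timed spheroid harvests, and give the simulation the assay-derived constant if the fit conflicts.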